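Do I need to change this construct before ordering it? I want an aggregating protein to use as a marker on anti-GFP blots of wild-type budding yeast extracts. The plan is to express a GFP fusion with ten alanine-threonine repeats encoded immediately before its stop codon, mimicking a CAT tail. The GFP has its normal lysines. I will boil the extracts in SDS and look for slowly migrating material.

Order it as designed, lysines included. Reporter choice becomes difficult when wild-type yeast must add the tail to a stalled chain. Ltn1 then marks lysine-containing chains for degradation, and even removing the lysines can give tails without visible aggregates. Your repeats are encoded in the gene, and translation ends at a normal stop codon, so the protein aggregates without stalling or Rqc2. You need no stall trigger, and the signal should persist in rqc2Δ cells. Clear the lysate gently, blot right up to the wells, and go ahead with this fusion.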